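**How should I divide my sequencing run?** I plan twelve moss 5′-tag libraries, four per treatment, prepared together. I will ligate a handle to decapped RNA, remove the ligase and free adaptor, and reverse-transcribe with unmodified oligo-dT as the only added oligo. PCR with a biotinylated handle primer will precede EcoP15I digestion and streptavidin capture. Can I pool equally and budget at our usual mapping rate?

**Best answer.** Batch effects are the obvious worry, but you are preparing everything together.

The step to examine is handle attachment, since a reaction that marks unintended molecules lets them pose as real tags. In template-switching libraries, reverse transcriptase may copy the oligo-dT to its free end and add the handle there. That is the proposed reason why those libraries waste reads on primer sequence and benefit from biotin-TEG on both oligos.

That route needs a switching oligo, and your reaction contains none. Your handle goes on by ligation, finished before the primer arrives.

Keep your plain oligo-dT, pool the twelve libraries in equal molar amounts, and divide the mapped tags you need by your usual mapping rate to set the depth.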